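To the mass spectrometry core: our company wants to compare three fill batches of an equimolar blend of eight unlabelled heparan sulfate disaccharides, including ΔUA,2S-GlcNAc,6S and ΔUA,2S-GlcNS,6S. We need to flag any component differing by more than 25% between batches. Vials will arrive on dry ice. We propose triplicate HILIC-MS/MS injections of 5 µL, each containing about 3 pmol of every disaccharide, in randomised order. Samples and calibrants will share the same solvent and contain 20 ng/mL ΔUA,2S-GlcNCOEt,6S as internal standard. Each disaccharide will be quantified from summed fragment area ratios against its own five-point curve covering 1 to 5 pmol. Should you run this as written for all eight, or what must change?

It helps to check the amounts first. A component 25% above or below 3 pmol gives 3.75 or 2.25 pmol, comfortably inside your curve. The internal standard comes to 100 pg per injection, or roughly 0.2 pmol. That is less than each analyte, but reasonable for targeted MS/MS, and it only needs to give a reproducible peak at the same concentration in every vial.

The heavily sulfated disaccharides deserve a thought because they can shed sulfate in the source, form adducts and respond less strongly than the others. This would matter if you compared raw areas between compounds or shared one curve. Here each has its own curve in the same solvent, so consistent losses are calibrated out. A molecule that loses sulfate can mimic a less sulfated component, but it keeps its original retention time. Positional isomers also share a mass, and distinguishing them by retention and fragmentation is an ordinary part of this analysis.

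Could one internal standard be too few for eight compounds? In a tissue digest it might be, because background material suppresses ionisation differently across the run. Your samples are the same clean blend at nearly the same concentration, so there is little reason for suppression to differ between batches. The standard's N-propionyl group also gives it a distinct mass.

That leaves handling and precision. Dry ice protects the material in transit, and randomising the order stops instrument drift from lining up with batch. Triplicate injections measure analytical scatter, which should be well below the difference you want to flag.

Run it as written for all eight disaccharides. I am confident that this design is suitable for detecting a difference of more than 25% between the submitted batches.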